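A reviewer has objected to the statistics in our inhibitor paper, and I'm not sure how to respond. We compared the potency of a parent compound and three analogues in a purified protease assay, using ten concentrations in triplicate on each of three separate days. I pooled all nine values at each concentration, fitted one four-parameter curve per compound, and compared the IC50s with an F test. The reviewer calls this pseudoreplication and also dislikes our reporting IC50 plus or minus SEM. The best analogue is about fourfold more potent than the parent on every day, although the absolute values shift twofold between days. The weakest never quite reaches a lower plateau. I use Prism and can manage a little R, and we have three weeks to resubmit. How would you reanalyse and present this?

The reviewer is right, but you probably need only a reanalysis. Triplicates within a day are technical replicates, so your n is three, and treating all nine as independent makes the F test unreliable. A fourfold difference seen every day should hold up well.

Normalise to each day's controls, average the triplicates and fit one curve per compound per day. Enter the log IC50s in a Prism Column table with days as rows, and run repeated-measures one-way ANOVA, assuming sphericity, followed by Dunnett's test against the parent. Matching by day removes the shared twofold shift, provided the compounds were run together. In R, the equivalent is lm(logIC50 ~ compound + day), with both as factors, followed by emmeans. A mixed model on all the wells is possible but adds little with three days.

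For the weakest compound, fix the bottom at the no-enzyme or fully inhibited control level, ideally doing the same for all four, and state the constraint. If it doesn't reach 50% inhibition, report the IC50 as greater than the highest concentration tested and leave it out of the ANOVA.

Report geometric mean IC50s with 95% confidence intervals, calculated on the log scale and back-transformed, because IC50 uncertainty is asymmetric. Mean pIC50 with SD is equally acceptable. Make the fold change from the parent, with its interval, your main result, since day-to-day drift will widen the absolute intervals. Show the curves alongside a plot of the individual IC50s joined by day.

You could reply: "We agree and have refitted each independent experiment separately (n = 3). Log IC50 values were compared by ANOVA with day as a blocking factor and Dunnett's correction, and we now report geometric means and potency ratios with 95% confidence intervals."

I'd return to the bench only if the weakest compound's exact potency matters. In that case, extend its range as solubility allows, on three days with the parent alongside.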